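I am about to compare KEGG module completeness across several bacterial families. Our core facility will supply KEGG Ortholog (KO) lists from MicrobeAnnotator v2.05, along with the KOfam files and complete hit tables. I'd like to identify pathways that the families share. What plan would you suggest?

Not every KOfam profile comes with a bit score threshold, so calls in the same list can rest on very different evidence. Your lists can make a short module look shared by unrelated families through hits that barely align.

Start by cross-checking your calls against the release's thresholdless KOs. Read the e-values of any matches, take those calls out, and recompute from each protein's surviving accepted hit with the lowest e-value. Modules that fall are unresolved, because real genes may have gone too.

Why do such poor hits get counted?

Those profiles were built from very few sequences and have no threshold, and version 2.05 applies no score filter to their hits. When a module needs just one KO, one such hit completes it.

Then revisit unannotated proteins, using profiles that do have thresholds. Accept a KO when it is the only one named by hits scoring at least half the threshold with e-values of 1e-5 or less. These calls are weaker than standard ones. Use the corrected lists, and inspect alignments, domains and gene neighborhoods wherever sharing hinges on a rescue or short module.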